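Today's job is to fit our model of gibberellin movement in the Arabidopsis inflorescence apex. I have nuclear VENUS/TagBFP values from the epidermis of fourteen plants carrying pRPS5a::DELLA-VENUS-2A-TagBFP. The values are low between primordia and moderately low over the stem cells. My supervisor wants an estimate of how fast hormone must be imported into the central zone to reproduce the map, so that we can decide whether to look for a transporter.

The import rate would rest on a central dip measured with pRPS5a-driven VENUS-2A-TagBFP, and that cassette dips there with no degron attached. If I fit the raw map, the model will invent transport to explain whatever the reporter contributes.

So I first need a nondegradable line with matching promoter, fluorophores, linker and localization, imaged just as these plants were. I will align apices by center and primordia, scale each control to its peripheral median, and average matched positions into a baseline, B(x). The fitting target becomes R′ = R/B(x), where R is the sensor's VENUS/TagBFP. This division is unvalidated and assumes both lines share a multiplicative bias, so I will show fits with and without it.

Before adding an import term, I will divide the sensor's mean uncorrected center/periphery ratio by the control's and bootstrap plants from both lines. Unless the interval lies below one, these images cannot justify a transporter search. A surviving dip could well be real, although I would want FRET measurements of concentration, since receptors also affect degradation.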